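What does a sample do while I leave it alone? I've been reading that some purified proteins gather into droplets once their solubility tag is cut off. The droplets keep maturing, so arginine dissolves them less readily the next day.

Mouse blood doesn't rest either. A couple of hours on ice can replace much of its plasma arginine with ornithine, probably through the enzyme arginase. The chemistry differs, but in each case the original state slips away before anyone measures it.

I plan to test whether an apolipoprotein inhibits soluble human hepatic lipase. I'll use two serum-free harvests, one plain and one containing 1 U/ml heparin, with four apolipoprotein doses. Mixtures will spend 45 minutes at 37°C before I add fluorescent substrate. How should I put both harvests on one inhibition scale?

Those 45 minutes are my unattended interval, and active enzyme is the state I could lose. If it fades faster in the heparin harvest, a common reference would exaggerate inhibition there.

I have grounds to check. In the related endothelial lipase, this dose at 37°C trims the half-life from roughly 25 minutes to 15, despite blocking the inhibitor ANGPTL3. The mechanism is unknown, and heparin stabilises lipoprotein lipase, so hepatic lipase could go either way. I need the incubation, so I'll split the plain harvest, add heparin to half, and compare decay at 0, 5, 10, 20, 30 and 45 minutes. Each inhibition value will use an apolipoprotein-free control matched for harvest, heparin and time.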